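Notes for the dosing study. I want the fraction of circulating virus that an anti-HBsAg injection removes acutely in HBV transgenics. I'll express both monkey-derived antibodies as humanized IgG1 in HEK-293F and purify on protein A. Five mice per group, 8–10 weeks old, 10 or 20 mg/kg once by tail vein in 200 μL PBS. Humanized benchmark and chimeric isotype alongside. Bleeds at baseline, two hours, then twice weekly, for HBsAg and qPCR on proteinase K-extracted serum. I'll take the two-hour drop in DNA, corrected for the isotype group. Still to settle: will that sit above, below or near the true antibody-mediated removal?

Let's start with what serum HBV qPCR assumes. In patient samples, it relies on the target DNA being mostly in virions and on extraction releasing it. Our virions will be coated with antibody, which can mask HBsAg in an immunoassay. Proteinase K digests antibody, envelope and capsid alike, however, so a bound virion that is still circulating gets counted. Binding alone won't look like removal.

Our mice do differ from patients in carrying HBV sequence in every nucleus, so DNA released during clotting could create a floor that no antibody removes. Roughly, 100 ng/mL of mouse DNA is 17,000 cells' worth per mL. Against the roughly ten million or more viral copies per mL of a good producer line, that is small. It could blur a multi-log reduction, but it would need to approach a tenth of baseline to shift our fraction much. The liver also keeps secreting, so we measure net removal. While antibody remains available, though, new virions are cleared too, and two hours leaves limited room for rebound.

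Then we have human Fc in a mouse. Could it produce suppression that a matched antibody wouldn't? Human IgG1 engages mouse Fc receptors well, and an effector-competent mouse antibody would clear complexes by the same route, so there is little reason to expect a large artificial gain. An anti-human response takes days and concerns only the later bleeds. The isotype group covers nonspecific effects, along with dilution from the 200 μL injection and the baseline bleed.

We should therefore expect the corrected two-hour DNA drop to sit near the true acute antibody-mediated removal. We take each mouse's two-hour to baseline ratio, divide by the corresponding isotype ratio, and subtract from one. HBsAg is supporting evidence, since masking can exaggerate its fall.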